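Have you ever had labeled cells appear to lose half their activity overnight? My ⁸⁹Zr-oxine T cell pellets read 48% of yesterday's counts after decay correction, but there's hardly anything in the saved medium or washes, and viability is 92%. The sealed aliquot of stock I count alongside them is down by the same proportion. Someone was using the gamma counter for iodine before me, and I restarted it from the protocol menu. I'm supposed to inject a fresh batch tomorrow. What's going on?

The counter is almost certainly on a different protocol, probably with an iodine energy window. Your sealed stock can't leak, so its matching drop points to the measurement, and your cells look fine.

Reload yesterday's ⁸⁹Zr protocol, check that the window matches (usually around 511 keV, 909 keV or both), and recount the stock and one pellet. Turn off automatic decay correction so it isn't applied twice. After 24 hours, raw counts should be about 81% of yesterday's.

If they're still low, check count time, rack and tube position, then run the counter's calibration source or use another counter. You can rescue today's data by expressing each pellet relative to the stock counted in the same run.

Go ahead with tomorrow's injection, measuring the doses in the dose calibrator.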